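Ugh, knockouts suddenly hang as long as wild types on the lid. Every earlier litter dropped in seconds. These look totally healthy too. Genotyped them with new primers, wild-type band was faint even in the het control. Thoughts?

My best bet is that these aren't knockouts. The het control should give a convincing wild-type band, so the new primers are probably underamplifying that allele, and I'm calling hets as knockouts. That would explain both the normal hanging and the healthy appearance.

The quickest check is to rerun the same DNA with the old primers, alongside a known wild type, a het, a knockout from an earlier affected litter and water. If the old primers are gone, I'll run the wild-type and mutant reactions in separate tubes, since competition in a multiplex often weakens the longer product. A clear wild-type band in the supposed knockouts, with clean controls, settles it. Meanwhile, I can count the calls: het by het crosses should give about a quarter knockouts, and a big excess with few hets points the same way.

If that's the problem, I'll go back to the old primers, or run an annealing gradient of about 55 to 65 °C on het DNA until both bands are clear. Everything typed with the new set needs redoing, especially anything already set up to breed. No culling on those calls until then.

If they still come out as knockouts, I'll take fresh ear punches and check IDs and parents to exclude a mix-up. Next comes the test itself. Younger or lighter mice hang longer, and a different lid may let them hook their limbs through, so I'll compare ages and weights with the earlier litters and retest blind on the original lid, with three trials and the same cutoff. An older affected knockout would make a useful positive control, if I still have one.

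Only if genotype and test both hold up is it worth running a western for residual protein and checking whether a new breeder brought in a different background. PCR first.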